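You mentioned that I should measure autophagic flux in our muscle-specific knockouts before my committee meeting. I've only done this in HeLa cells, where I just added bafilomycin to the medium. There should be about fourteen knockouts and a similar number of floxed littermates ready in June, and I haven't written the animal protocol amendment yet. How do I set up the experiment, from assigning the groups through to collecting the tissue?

Use colchicine in place of bafilomycin, and submit the amendment now, since approval can take weeks. Include dosing, optional fasting during treatment, monitoring for weight loss and diarrhea, humane endpoints and a few pilot mice. Colchicine usually raises LC3-II in fed mice, but not in every lab, so confirm this in fed floxed controls before June.

Randomize each genotype to saline or colchicine, giving four groups of about seven, balanced for sex and litter. Inject 0.4 mg/kg intraperitoneally 48 and 24 hours before collection, using 0.04 mg/mL at 10 µL per gram, and weigh the mice daily. Have someone code the animals so that you're blinded.

Collect at the same time each day, with all four groups represented, after a consistent four to six hours without food. Dissect tibialis anterior and gastrocnemius promptly, snap-freeze one side for Westerns, and freeze the other in nitrogen-cooled isopentane for sections. Save tissue to confirm the knockout, and store everything at -80 °C.

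Blot for LC3-II and p62. Flux is the colchicine minus saline difference within each genotype, so the test that matters is the interaction in a two-way ANOVA.

If the pilot shows no rise, don't increase the dose, as 0.6 mg/kg can be lethal. With your numbers, fast all four groups during treatment, with water available, which measures induced rather than basal flux. Pilot the shortest fast that gives accumulation, since 48 hours can reach humane endpoints.

If the knockout affects microtubules or the mice are frail, leupeptin at about 40 mg/kg, one to a few hours before collection, is an alternative, though less consistent in muscle. List it in the amendment too, to avoid a second submission.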